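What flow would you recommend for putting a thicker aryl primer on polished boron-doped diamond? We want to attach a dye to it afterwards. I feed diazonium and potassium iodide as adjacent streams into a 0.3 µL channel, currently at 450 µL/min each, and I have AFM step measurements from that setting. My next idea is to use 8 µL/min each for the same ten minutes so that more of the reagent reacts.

Try 45 µL/min each, which makes residence time, or volume over combined flow, 0.2 seconds. At 8, you risk getting a single layer, because iodine formed by the reaction seems to build up and intercept the radicals before they attach.

My suggested value is borrowed from scant graphite evidence, so check it against 15 and 135 µL/min each, using ten-minute runs and the same AFM location. Go further if either extreme is thickest. Once you have found the peak, stay there and thicken the primer with longer runs, allowing an hour or more.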